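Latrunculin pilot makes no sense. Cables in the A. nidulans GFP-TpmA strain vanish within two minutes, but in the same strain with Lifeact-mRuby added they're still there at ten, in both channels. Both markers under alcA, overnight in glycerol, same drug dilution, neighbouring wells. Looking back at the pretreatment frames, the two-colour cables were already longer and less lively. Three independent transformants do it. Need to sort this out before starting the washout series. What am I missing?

Lifeact-mRuby is most likely stabilising the cables. Glycerol derepresses alcA to a level that suits GFP-TpmA but already gives enough Lifeact to slow cables severalfold, and both channels show those same cables. Excess Lifeact can interfere with cofilin and slow turnover, and because latrunculin works largely by sequestering monomers, slowly recycling cables disappear late. Your longer, quieter pretreatment cables fit that, while three transformants argue against an insertion site accident.

I'd run the washout in the GFP-TpmA strain in glycerol unless you really need both colours. If you do, work through these in order:

1. Lower Lifeact expression. Grow overnight and image in 2% threonine plus 0.01% glucose, where the trace of repressor holds expression below the glycerol level. Your fusion may need a little more or less glucose, but 0.1% leaves almost no signal and threonine alone overexpresses. Judge this in red, since alcA-driven GFP-TpmA won't show clear cables in this medium. The lasting fix is separate control, with GFP-TpmA under its native promoter or a single copy of Lifeact under a weaker one.

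2. Look for dose dependence in your existing movies. Plot pretreatment red intensity against cable survival for each hypha. Longer survival in brighter cells supports the diagnosis, although a flat relationship won't exclude it if they all express too much.

3. Validate any new condition against GFP-TpmA alone in 2% glycerol, since even low Lifeact may leave some stabilisation. Compare cable length, elongation and shrinkage rates, and tip growth, then add the same latrunculin dilution and image every 15 to 30 seconds. You want both normal baseline dynamics and cable loss in about two minutes.

4. If even dim cells have persistent cables, suspect the fusion itself or its combination with tagged tropomyosin. A strain carrying only Lifeact-mRuby, grown in the threonine and glucose mixture, separates these possibilities. If it behaves normally, use the two single-label strains in parallel. Otherwise, try another fluorophore or linker.

Avoid raising the dose or extending treatment to force the cables away, because recovery would still reflect altered turnover and the drug would be harder to remove. For the series itself, include a matched DMSO control, wash at least three times with prewarmed medium containing the same carbon source, and time recovery from the same wash each time.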